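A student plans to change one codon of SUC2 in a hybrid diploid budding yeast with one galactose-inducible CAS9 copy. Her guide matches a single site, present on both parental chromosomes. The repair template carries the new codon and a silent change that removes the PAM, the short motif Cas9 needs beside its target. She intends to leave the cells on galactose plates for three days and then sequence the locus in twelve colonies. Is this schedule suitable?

Edited colonies arise when Cas9 cuts a chromosome, the cell repairs the break from the template, and its descendants inherit the change.

**Question 1. When are days of induction a poor choice?**

They are a poor choice when the guide targets the dispersed repeat Ty1. In hybrid diploid budding yeast with one inducible CAS9 copy, that treatment kills nearly all cells, and most survivors have lost CAS9. They average about three genome alterations, much as after a few hours of induction, which most cells survive.

**Question 2. What can Cas9 cut once this student's edit is complete?**

It has no target left. Her guide matches one locus, and the template removes its PAM. Once both alleles are edited, cutting there ends even though the cell still makes Cas9. A cell that repairs one Ty1 copy, by contrast, still carries many other targets.

**Question 3. Should she change her schedule?**

No. Edited cells can grow with Cas9 switched on. She should induce for three days, pick her twelve colonies and sequence the locus as planned.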